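A detector that responds to two molecules overstates whichever one we name its signal after. The S9.6 antibody, used to measure DNA:RNA hybrids in bacterial DNA, also binds double-stranded RNA that survives routine cleanup. Hybrids are therefore counted by digesting that RNA first, then measuring how much signal a hybrid-specific enzyme removes.

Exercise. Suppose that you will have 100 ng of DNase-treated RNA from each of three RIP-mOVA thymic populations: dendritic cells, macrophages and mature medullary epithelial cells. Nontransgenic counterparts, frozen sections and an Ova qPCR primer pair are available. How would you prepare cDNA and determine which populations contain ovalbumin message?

Solution. PCR, like the antibody, can answer to two molecules and so inflate its target. Random priming copies sense and antisense RNA into templates for one product, so cells lacking message could score positive. Here we separate the contributors by priming instead of digestion.

Ordinary qPCR detects Ova in multiple RIP-mOVA antigen-presenting subsets, including dendritic cells, possibly for this reason. In RIP-OVAhi only mature medullary epithelium is positive, so the shared promoter guarantees nothing. Test each line and each strand.

Prime one reaction with the reverse primer (sense, S) and another with the forward primer (antisense, A). Measure background with enzyme but no primer, adopting tagged primers if it is high. Using standard curves and nontransgenic negatives, report S and S/(S+A), then validate on marker-stained sections by hybridisation for sense RNA.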